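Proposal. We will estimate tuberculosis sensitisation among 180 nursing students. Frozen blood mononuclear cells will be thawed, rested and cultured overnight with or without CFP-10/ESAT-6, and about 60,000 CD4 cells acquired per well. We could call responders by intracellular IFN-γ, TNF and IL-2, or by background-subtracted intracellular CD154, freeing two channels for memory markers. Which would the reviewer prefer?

Review. The smaller panel treats any excess over a control as evidence of immune memory. When a marker is already common in the control, two wells can differ appreciably by chance, and any unrelated activation during stimulation survives the subtraction too. If CD154 behaves that way in your students, prevalence will come out too high, and your extra channels will describe cells of unknown specificity.

Overnight CD154 alone can indeed greatly overcount sensitisation. It may flag half of those negative by interferon-gamma release assay (IGRA), without rising clearly on conversion as the cytokines do. The cause is unknown, the evidence is thin, and other laboratories' results vary, so put known IGRA-negative and IGRA-positive students through your protocol first. A usable readout should separate them.

I would keep the cytokines, and score CD4 cells expressing any of the three. Test each student's paired counts by one-sided Fisher's exact test with Benjamini–Hochberg correction. Call a response only when the false discovery rate is 0.01 or less and the stimulated frequency is at least triple the background.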